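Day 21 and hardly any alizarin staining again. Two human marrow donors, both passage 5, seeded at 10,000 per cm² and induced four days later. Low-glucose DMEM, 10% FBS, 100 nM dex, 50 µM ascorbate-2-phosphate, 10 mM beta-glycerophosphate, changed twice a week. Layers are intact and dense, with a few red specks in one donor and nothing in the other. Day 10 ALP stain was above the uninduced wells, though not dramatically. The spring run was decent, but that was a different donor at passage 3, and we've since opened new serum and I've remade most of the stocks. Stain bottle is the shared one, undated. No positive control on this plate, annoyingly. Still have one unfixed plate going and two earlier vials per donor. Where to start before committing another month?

My best bet is the new serum, followed by weaker cells at passage 5, then a bad stock. The modest ALP suggests weak induction, so the stain is unlikely to be the whole explanation, but it's the quickest thing to exclude.

Today, make fresh 2% alizarin at pH 4.1 to 4.3 and try it on a spare well, alongside a fixed spring well if one survives. Look at the live plate too, as mineral appears as dark, granular deposits. Check your stock calculations, especially the dex dilution.

Split the remaining live wells between your current medium, freshly made supplements, and fresh supplements with another serum, and continue to day 28 or 35. Improvement is informative, although failure this late won't clear the reagents.

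Meanwhile, thaw one early vial per donor, refreeze some, and borrow proven cells, ideally the spring donor. Compare early and passage 5 cells in the new serum and a proven lot, with uninduced controls, inducing at confluence and feeding three times weekly. Quantitative ALP at days 7 to 10 will give an early steer. Low-ALP donors may release too little phosphate from glycerophosphate, so also try a few wells with 3 mM sodium phosphate, pH 7.4, in its place. This doesn't help every culture, so check that any gain is absent from uninduced and cell-free wells given the same phosphate.

If only the proven serum works, change lots. If only early cells work, stay at passage 3 or below. If even the proven cells fail in both sera, try commercial osteogenic medium, and if only those cells work, suspect the donors.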